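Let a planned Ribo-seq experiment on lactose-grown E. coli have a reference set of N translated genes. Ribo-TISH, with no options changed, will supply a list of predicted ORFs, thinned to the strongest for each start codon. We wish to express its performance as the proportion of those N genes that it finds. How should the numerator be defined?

Each call runs from a chosen start to the next in-frame stop. This pipeline often chooses starts deep inside genes, yielding fragments that overlap the gene and, if in frame, share its stop. Neither property therefore demonstrates recovery.

For gene length G, call length P and same-strand overlap O, a fragment has small O/G, and an overlong call has small O/P. Hence require, by convention, min(O/G, O/P) ≥ 0.7 for a single call.

Recount at 0.01 and 0.9. If many genes pass only at 0.01, inspect some for short internal calls. Report the count at 0.7 divided by N.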